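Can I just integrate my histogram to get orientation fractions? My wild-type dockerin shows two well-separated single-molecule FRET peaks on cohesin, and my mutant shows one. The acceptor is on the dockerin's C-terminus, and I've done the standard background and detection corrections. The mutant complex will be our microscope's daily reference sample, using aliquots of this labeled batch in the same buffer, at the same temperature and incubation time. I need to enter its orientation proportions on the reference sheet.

Yes, go ahead. A vanished peak can mislead when you use it to predict unlabeled protein, because a dye may suppress one orientation and exaggerate a mutation's effect. That calls for an independent comparison of labeled and unlabeled mutant. Your reference is the very labeled material you measured, under matching conditions, so any influence of the dye belongs in your answer.

Fit both populations, using the wild-type peak positions as guides, and divide each area by their sum. Record the missing orientation as below your detection limit, along with the dyes and conditions.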